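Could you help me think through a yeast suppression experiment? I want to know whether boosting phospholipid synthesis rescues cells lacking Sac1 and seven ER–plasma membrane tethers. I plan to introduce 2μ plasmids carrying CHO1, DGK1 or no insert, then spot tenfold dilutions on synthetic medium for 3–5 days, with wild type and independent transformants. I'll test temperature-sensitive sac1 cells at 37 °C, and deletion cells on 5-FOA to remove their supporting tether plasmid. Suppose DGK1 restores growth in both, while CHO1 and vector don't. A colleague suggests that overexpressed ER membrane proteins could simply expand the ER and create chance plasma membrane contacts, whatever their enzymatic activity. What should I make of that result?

Your colleague's mechanism is possible in principle, since some abundant membrane proteins do make the ER proliferate. To explain your result, though, protein load alone would have to create enough functional contacts to rescue a severely compromised cell. Cho1 is also an integral ER membrane protein, expressed from the same kind of plasmid, and it doesn't rescue. The two could differ in abundance, but a general crowding effect fits poorly. Extra ER also needn't reach the plasma membrane when the main tethers are missing. Dgk1 can expand ER membranes, but it does so by making phosphatidic acid, which would still be a consequence of its lipid activity.

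The selection steps could also favour growth for unintended reasons. 5-FOA selects for loss of URA3 function, so occasional cells survive while keeping the tether gene, and your 2μ plasmids need a different marker. Those escapes would give scattered colonies with vector too, rather than consistent growth across DGK1 dilutions. Likewise, 37 °C changes membrane properties and might leave a little Sac1 activity, but the deletion strain has none to preserve. The two assays cover each other's weaknesses well.

Finally, synthetic medium isn't neutral here, because inositol and choline influence phospholipid synthesis. That could alter the strength of rescue, but all your strains share the medium, so it doesn't undermine the comparison.

I would take the result as real suppression by DGK1, most likely through conversion of diacylglycerol to phosphatidic acid. CHO1's failure suggests that pushing the phosphatidylserine branch alone is insufficient, so word the conclusion around Dgk1 rather than phospholipid synthesis generally. Growth won't distinguish increased precursor supply from removal of excess diacylglycerol. To answer your colleague directly, add catalytically inactive Dgk1, such as D177A, at comparable protein levels; I expect it to fail. You would need cortical ER imaging only to claim that rescue occurs without restoring contacts.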